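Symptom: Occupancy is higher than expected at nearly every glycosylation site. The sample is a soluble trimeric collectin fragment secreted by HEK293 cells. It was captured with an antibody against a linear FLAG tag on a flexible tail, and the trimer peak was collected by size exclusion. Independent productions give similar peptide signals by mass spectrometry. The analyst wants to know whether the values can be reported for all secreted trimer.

A quick report could overstate occupancy by some 20 percentage points or more if the capture antibody depended on folding or glycans, because such antibodies select molecules that can differ even far from the epitope. This antibody, however, binds a linear tag, so that selection does not arise. The sample has already undergone tag capture and size exclusion, and needs no second purification. For each site, divide the glycosylated signal by the combined glycosylated and unglycosylated signals as usual. Report the results for secreted trimer, stating how it was purified.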